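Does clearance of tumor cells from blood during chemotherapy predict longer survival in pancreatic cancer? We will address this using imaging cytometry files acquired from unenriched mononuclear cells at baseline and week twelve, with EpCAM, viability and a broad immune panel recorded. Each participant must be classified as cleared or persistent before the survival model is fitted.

Clearance will not be defined by an empty CD45-negative gate, because imaging finds CD45 on some circulating pancreatic tumor cells, and their carriers could be misclassified. As a partial correction, we will select live EpCAM-positive cells lacking CD3, CD14, CD16, CD19, CD20 and CD56, treating CD45 as descriptive.

Some imaged pancreatic tumor cells also bear CD16, so lineage-positive, EpCAM-positive events will undergo separate image review, with copy-number confirmation wherever material remains. Participants will enter the model as cleared only if tumor-like singlets in both groups have fallen to healthy-donor background.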